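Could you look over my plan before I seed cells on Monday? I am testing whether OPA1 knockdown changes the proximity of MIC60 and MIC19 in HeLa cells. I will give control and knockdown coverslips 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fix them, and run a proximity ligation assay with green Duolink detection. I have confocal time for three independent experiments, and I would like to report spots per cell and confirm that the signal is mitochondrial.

Take MitoTracker off every coverslip you intend to count, including the negative controls. That loading can lower spot numbers. OPA1 knockdown can also weaken membrane potential and therefore dye uptake, so your groups might lose different fractions of their signal. The size of the loss is poorly documented, and you would need matched stained and unstained coverslips in both groups to find it.

1. In each experiment, seed sister coverslips for localization and load only those. Include unstained controls lacking a primary antibody and, ideally, one target.
2. Fix everything in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, run the assay as one batch and mount with DAPI.
3. Count the unstained cells on maximum projections of whole-cell stacks, with a shared threshold set from the controls. Report total spots over nuclei.
4. Use the stained sisters for single-plane overlays, and expect sparser spots there.
5. Since potential may differ, measure mitochondrial area by TOMM20 immunofluorescence on spare coverslips. If knockdown changes it, also give mean dye-free count divided by mean area per cell.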